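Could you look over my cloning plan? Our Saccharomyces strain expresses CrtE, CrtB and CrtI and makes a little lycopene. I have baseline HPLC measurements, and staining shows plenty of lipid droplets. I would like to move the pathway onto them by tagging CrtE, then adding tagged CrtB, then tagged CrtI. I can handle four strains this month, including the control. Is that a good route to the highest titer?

I would spend those four strains differently, with at most one anchored enzyme in each. Anchored proteins appear to compete for droplet surface, and even two helpful fusions can together give less than half the titer of the better one. Your cumulative series would never test CrtI alone, and could not separate crowding from damage caused by a tag.

1. Rank the substrates by preference for oil. CrtI wins because phytoene is a hydrocarbon, whereas the other enzymes use charged diphosphates. In less obvious cases, subtract solvation free energy in water from that in triacylglycerol, correcting for ionization at cytosolic pH. More negative values rank higher.

2. Make oriented anchors by removing one arm from a droplet protein's hydrophobic hairpin. Retain the hinge with its proline and positively charged residues, or the fusion will stay cytosolic. Use a terminus the enzyme tolerates.

3. Grow the parent, cytosol-facing CrtI, inward-facing CrtI and cytosol-facing CrtE in replicate. Turning CrtE inward could cut it off from its soluble substrates. CrtB can wait, since anchoring a middle enzyme can lower titer. If you have only one anchor, test each of the three enzymes singly instead.

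4. Verify localization by microscopy, then treat gently prepared lysates with proteinase K and blot. Exposed cargo should disappear and inward cargo should persist, though protection is only indirect evidence of orientation.

5. Next month, combine only the fusions that beat the parent. Blot each protein alone and in combination. Reduced abundance points to competition, particularly if enlarging the droplets with oleic acid recovers some titer.

Hope for something like a doubling. This advice rests on few pathways, and labs differ on whether co-anchoring costs anything. Find out for yours by growing every combination alongside both the parent and the best single fusion, and keep it only if it beats both.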